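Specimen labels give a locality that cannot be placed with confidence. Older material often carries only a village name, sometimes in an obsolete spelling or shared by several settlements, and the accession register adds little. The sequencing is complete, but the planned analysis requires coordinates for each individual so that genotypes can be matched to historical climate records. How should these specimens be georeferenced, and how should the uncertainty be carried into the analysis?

Give each specimen a set of plausible locations with weights, then repeat the analysis across draws from that set. This preserves the ambiguity that a single best guess would hide.

Start by grouping specimens by collector and date, so each locality is resolved once. Search GeoNames, national historical gazetteers and period maps, allowing for former languages and transliterations. The best way to separate namesakes is often the collector's itinerary, reconstructed from publications, diaries and other specimens taken that week, which GBIF and Bionomia help to locate. Check that the village was not simply the collector's home or a dealer's address. Avoid choosing locations from the genotypes, as that risks circularity.

Record each candidate as a point and uncertainty radius, following Chapman and Wieczorek's Georeferencing Best Practices. A few kilometres is often reasonable for an identified village and its collecting grounds. Keep namesakes as separate candidates, weighted equally unless evidence favours one, and never use their midpoint. If only a district is known, use its historical boundary. Retain the verbatim label, sources and reasoning.

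Next, draw about 100 sets of locations, moving specimens from the same collecting event together. Extract climate for a consistent window, such as the 10 to 30 years before collection, from CRU TS (which starts in 1901) or a finer national product. Refit the model for each set, including population structure, and pool estimates with Rubin's rules so that standard errors include location uncertainty. A Bayesian model with location as a latent variable is an alternative if many specimens are ambiguous and you are testing few loci.

Before spending days in archives, compare climate across each specimen's candidates. Fifty kilometres on a plain may matter less than five in mountains, so concentrate on specimens whose climatic spread is large relative to the study gradient. Finally, report a rerun using only confidently placed specimens, and keep unplaceable ones for analyses that need no coordinates.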